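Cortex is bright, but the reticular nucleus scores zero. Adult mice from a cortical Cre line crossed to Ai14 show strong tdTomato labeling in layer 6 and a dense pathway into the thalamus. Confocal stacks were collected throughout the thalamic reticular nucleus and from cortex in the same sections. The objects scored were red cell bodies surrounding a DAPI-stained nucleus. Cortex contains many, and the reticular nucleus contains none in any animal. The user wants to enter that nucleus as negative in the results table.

Most people would first confirm that labeled cells are plain elsewhere in the same section and then accept the zero. That is the right approach here.

Such a comparison becomes unsafe when the missing objects are axons. A reporter can reveal a thick bundle while leaving thin, scattered fibers undetectable, so a bright tract cannot vouch for an empty one. A claim that a projection is absent calls for strong Cre-dependent viral labeling on one side and a search of both tract and target.

This table, however, records cell bodies. An Ai14-labeled soma is readily visible by itself, without any need for neighbors to add to its signal. After recombination, the reporter runs from its own promoter, so brightness does not depend on continued strong Cre expression. Individual cortical somata are therefore a fair positive control, and viral tracing is unnecessary.

Complete the ordinary checks.

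1. Confirm the borders of the reticular nucleus using an atlas and the counterstain, and make sure the sections span its full length.
2. Verify that the tissue is intact and that DAPI-stained nuclei are sharp throughout each stack.
3. Check that single cortical cell bodies are clear at the settings used for the reticular nucleus.
4. Step through individual optical planes wherever red fibers pass through, since a flattened stack can hide a cell behind a bundle.
5. Enter the result as negative, along with the animals' ages, the number examined and the section spacing.

Suitable wording is "No tdTomato-positive cell bodies were found in the thalamic reticular nucleus." Keep the column labeled as a count of cell bodies, so that readers know what was scored. Mapping recombined cells is a job that reporter crosses do well, and the existing material is sufficient.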